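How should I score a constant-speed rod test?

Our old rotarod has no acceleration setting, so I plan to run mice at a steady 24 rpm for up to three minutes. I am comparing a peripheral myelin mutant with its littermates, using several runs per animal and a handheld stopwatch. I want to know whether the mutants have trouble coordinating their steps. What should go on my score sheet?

Best answer: Give it three columns, for the time of the first full passive spin, the time the run ends, and the number of spins. Even at constant speed, a mouse can stop stepping, latch on and travel around with the rod. Press the lap button when it completes that first circuit, then let it continue until it falls or times out. Flag timeouts and spin-free runs.

With only the final time, mutants that step well but let go quickly would look uncoordinated. With only the lap time, those same mutants could look entirely normal.

Treat the lap time as walking, using the full duration when there is no spin. Everything afterward is the remainder. Compare these, the total and the spin count by genotype and sex, accounting for repeated runs.

If mutants lose their seconds during walking, poor coordination is plausible. If they lose them in the remainder and spin less, suspect holding ability or motivation, then check weight and wire hanging. A wide confidence interval on walking leaves coordination unresolved. Should hardly any mice spin, fall time alone will do.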